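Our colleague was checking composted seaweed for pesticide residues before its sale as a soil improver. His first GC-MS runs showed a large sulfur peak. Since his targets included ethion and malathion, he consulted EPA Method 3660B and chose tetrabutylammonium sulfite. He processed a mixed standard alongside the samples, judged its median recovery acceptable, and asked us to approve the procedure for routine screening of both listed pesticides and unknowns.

The choice is understandable, but he ruled out copper too early. The method's caution about ethion, malathion, diazinon and heptachlor applies to fine powder. Coarse granules that have been activated and properly rinsed should return around 85–90% of these compounds from solvent, even with overnight cold contact. Their lower surface area is the likely reason, although rinsing and temperature may matter too.

Sulfite is also no guarantee of gentleness. It can give a respectable median while losing around half of some compounds, which is a serious weakness when screening for unknowns. Before approval, he should try the following procedure in full.

1. Obtain high-purity copper granules of 10–40 mesh, or about 0.4–2 mm. This is the most important choice.
2. Activate them in concentrated hydrochloric acid, then give them three rinses of ultrapure water, three of methanol and three of dichloromethane.
3. Add about half a teaspoon at a time until the newest portion keeps its color.
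4. Leave the vials in the refrigerator overnight, adding more if discoloration continues.
5. Prepare treated and untreated standards in triplicate. Include a treated blank, since either cleanup can introduce phthalates and adipates.
6. Add internal standard after cleanup. Divide the treated analyte-to-standard ratio by the untreated ratio and multiply by 100.
7. Compare the two cleanups by their 10th percentiles as well as their medians, and inspect each target, since granules can also recover individual compounds poorly.

If the four pesticides come out far below 80%, he should examine grain size, acid carryover and dose before giving up.

These expectations rest on limited evidence from clean solvent and may not hold for compost or much lower concentrations. He should finish by spiking a real extract, subtracting its native residues, and confirming that the sulfur signal at m/z 64 and 256 has gone.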